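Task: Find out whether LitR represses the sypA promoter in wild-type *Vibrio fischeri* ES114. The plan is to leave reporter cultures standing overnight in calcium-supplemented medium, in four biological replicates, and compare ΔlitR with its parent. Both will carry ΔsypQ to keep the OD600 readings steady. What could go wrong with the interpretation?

Problem: The answer depends on the background. Expect about a twofold rise without sypQ and almost none with it, even though mutant and parent match in each comparison. Nobody has established why.

Action: Add wild type and the ΔlitR single mutant to the same run, and calculate each pair's mutant-to-parent ratio. If the ratios differ, report both for now. Try harvesting all four cultures entirely, including film and wall growth, lysing mechanically, confirming lysis and dividing activity by total protein. With recovery, lysis and normalisation verified, use the intact ratio for wild-type cells.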